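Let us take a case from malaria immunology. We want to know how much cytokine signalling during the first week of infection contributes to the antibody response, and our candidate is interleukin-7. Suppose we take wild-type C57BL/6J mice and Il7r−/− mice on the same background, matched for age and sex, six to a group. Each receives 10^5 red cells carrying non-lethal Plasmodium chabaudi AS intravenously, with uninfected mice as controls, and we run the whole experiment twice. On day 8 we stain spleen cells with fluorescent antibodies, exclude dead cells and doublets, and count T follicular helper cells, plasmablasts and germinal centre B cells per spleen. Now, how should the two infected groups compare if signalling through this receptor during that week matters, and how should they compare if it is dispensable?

A germline knockout removes the receptor throughout life, and mice need IL-7 receptor signalling to make both T and B cells and to keep naive T cells alive. Our Il7r−/− animals therefore begin with tiny thymuses and a small fraction of the normal number of splenic lymphocytes.

We should thus expect far fewer T follicular helper cells, plasmablasts and germinal centre B cells per spleen on day 8 under either hypothesis. Even if the receptor is dispensable that week, there are too few precursors to mount a normal response. Uninfected controls will reveal the deficit, but we cannot rescue the comparison with percentages or fold changes, because the remaining lymphocytes and their surroundings are themselves abnormal.

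To isolate that week, we should give wild-type mice a receptor-blocking antibody or isotype control from the time of infection, or delete the gene inducibly in adults, tracking naive cell numbers and parasitaemia. A smaller response would then support a role during infection, while an unchanged response despite effective blockade would suggest that the receptor is dispensable.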